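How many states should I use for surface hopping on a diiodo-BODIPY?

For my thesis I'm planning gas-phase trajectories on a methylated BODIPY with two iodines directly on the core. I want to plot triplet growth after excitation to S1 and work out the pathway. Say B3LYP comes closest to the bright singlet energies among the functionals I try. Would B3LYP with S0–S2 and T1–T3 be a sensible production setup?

Use more states, and above all change how you pick the functional. With iodine on a BODIPY core, B3LYP does well for the bright singlets and still puts the iodine lone-pair (n,π*) states more than 1 eV too low. They are charge-transfer excitations, for which it has too little exact exchange. Your comparison only samples local excitations, so it cannot catch this.

The states you would overlook are the strongly coupled ones. For a planar molecule, spin–orbit matrix elements involving (n,π*) or C–I σ* states run up to roughly 1,000 times those between low (π,π*) states. Simply adding more B3LYP states would bring the (n,π*) states in at the wrong energies.

Here is the setup I recommend.

1. Relax the structure at the dispersion-corrected B3LYP/dhf-TZVP level, with a pseudopotential for each iodine.

2. Make an ADC(2) reference containing ten excited singlets and ten triplets, then repeat with your candidate functionals.

3. Look at the orbitals to decide which state is which, because state numbers won't correspond between methods. An orbital overlap below 0.3 is a useful hint of charge transfer.

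4. Judge the candidates on energies and spin–orbit couplings, counting the (n,π*) and σ* states alongside the bright ones.

5. Take M06-2X or Tamm–Dancoff BHLYP. Each gets rid of most of the (n,π*) energy error, although that is not yet a demonstrated improvement in rates or yields. Don't switch back when you see that BHLYP's S1 is worse than B3LYP's.

As for stopping at T3, the higher triplets of diiodinated BODIPY fill on the same time scale as the lower ones when the coupling is artificially amplified. At its true strength, crossing may stay mostly among low states that pick up coupling by bending, making the upper ones unnecessary to propagate. You need the wider benchmark in both cases, since that borrowed coupling depends on where the iodine states sit.

For your production runs, start with Tamm–Dancoff BHLYP-D3, S0–S6 and T1–T10.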